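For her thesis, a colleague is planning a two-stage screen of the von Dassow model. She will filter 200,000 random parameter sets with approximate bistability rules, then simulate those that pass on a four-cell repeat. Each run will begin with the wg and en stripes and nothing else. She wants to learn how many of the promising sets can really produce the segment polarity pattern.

Start each simulation with the ci and ptc subnetwork at its own steady state outside the en stripe. From the stripes alone, she should expect fewer than a tenth of her filtered sets to pattern. With the subnetwork supplied, about four tenths will, a gain of roughly sixfold. Her present design would blame the parameters or the filter for many failures that come from the starting values.

For every set that passes, she should solve the five equations for ci, CI, CN, ptc and PTC at steady state, taking EN and HH as zero. The solution goes into the three cells that lack en, and the en cell gets none of these species. One of those three, just anterior to the en cell, also gets wg at 1, while the en cell gets en and EN at 1. She should then bring intracellular and extracellular WG to their transport and decay balance, although this appears to matter less. All other species begin at zero.

Keep the filter, replace the initialization, and proceed.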